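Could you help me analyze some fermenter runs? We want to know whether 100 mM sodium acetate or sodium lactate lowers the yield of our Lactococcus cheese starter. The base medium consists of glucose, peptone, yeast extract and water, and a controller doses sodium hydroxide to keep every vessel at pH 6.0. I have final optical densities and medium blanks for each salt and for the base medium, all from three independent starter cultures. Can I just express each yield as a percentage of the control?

Yes, you can. Such percentages become misleading when pH is held with a concentrated buffer, such as 100 mM phosphate. The buffer may leave the control untouched while greatly changing the response to an acid, so each acid then needs testing without it and at several concentrations. Your controller holds the pH, and your recipe contains no added buffer, so that concern does not apply.

Go ahead with the ordinary analysis.

1. Confirm from the logs that the vessels stayed at the set point.
2. Subtract the matching medium blank from each reading and correct for any dilution used to stay in the photometer's linear range.
3. For each starter culture, calculate 100 × treated density / control density.
4. Plot the three percentages for each salt with their mean.
5. Fit the corrected densities against treatment, with starter culture as a block, and compare each salt with the control using Dunnett's test.

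Report the differences, with confidence intervals, as the effects of adding 100 mM of each sodium salt at pH 6.0. You need no extra fermenter conditions.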